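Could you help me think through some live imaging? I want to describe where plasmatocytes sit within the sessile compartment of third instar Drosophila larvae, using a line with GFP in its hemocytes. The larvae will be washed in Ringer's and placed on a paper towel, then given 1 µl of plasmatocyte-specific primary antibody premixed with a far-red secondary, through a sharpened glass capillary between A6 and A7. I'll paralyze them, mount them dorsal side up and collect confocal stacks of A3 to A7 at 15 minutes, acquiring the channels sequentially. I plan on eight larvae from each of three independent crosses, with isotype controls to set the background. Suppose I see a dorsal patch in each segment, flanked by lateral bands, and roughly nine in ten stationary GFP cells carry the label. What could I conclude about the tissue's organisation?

If I picture myself as a sessile hemocyte, I start out attached in a pocket between epidermis and muscle. My larva is rinsed, blotted and punctured, and then receives a microlitre of fluid, a large addition for an animal this size. Could I be knocked loose? Sessile cells can be released by brushing or vigorous agitation, and fifteen minutes would not allow a full return. But gentle washing and one puncture are milder, and the muscle shelters me from much of the flow. To create the observed arrangement, the injection would have to move many of us and deposit us in repeating positions several segments away. I would expect damage instead to thin the patches or gather cells around the wound, so it matters mainly at A6 and A7.

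Next the larva is paralyzed, and my circulating neighbours slow down. Some may settle and look attached. That could add scattered stationary cells, but it is unlikely to build a dorsal patch and flanking bands in every segment. Meanwhile, antibody reaches me and binds. Fifteen minutes is too short for me to change lineage, and my position is reported by GFP whether or not I stain. If I am buried in a cluster I might be missed, but with nine in ten labelled above isotype background, poor access cannot be hiding many of us.

I would conclude that the sessile compartment in these segments is segmentally organised into dorsal patches and lateral bands, and that about 90% of its GFP-positive cells are plasmatocytes by this marker. The unlabelled remainder could include crystal cells and weakly stained plasmatocytes, so I would leave them unassigned. I would base fine detail on A3 to A5, away from the puncture, and compare with uninjected GFP larvae if I also wanted undisturbed cell numbers.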